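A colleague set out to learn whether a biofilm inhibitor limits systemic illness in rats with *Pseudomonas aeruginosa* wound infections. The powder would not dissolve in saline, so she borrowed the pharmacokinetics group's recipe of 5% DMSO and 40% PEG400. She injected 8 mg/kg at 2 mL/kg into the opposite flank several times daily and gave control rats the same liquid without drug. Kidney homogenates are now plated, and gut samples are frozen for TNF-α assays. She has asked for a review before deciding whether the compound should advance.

This design cannot justify dropping the compound, because the controls may have been treated too. Growth of *P. aeruginosa* is slowed by 5% DMSO and stopped by 40% PEG400. Together they can reduce organ counts and cut gut TNF-α by something like a third, even when delivered away from the wound. Her matched control is a fair comparator, but it cannot restore a benefit the vehicle has masked. Comparing with untreated rats instead would credit the drug with the solvents' work.

She should repeat the experiment in a vehicle selected for having little activity of its own:

1. Set the target at dose divided by volume, which here is 8 ÷ 2 = 4 mg/mL.
2. Omit both solvents. Make 10–20% w/v sulfobutylether-β-cyclodextrin or 2-hydroxypropyl-β-cyclodextrin in sterile water, and sonicate the powder into it. Confirm suitable pH and tonicity, sterile-filter when clear, and measure concentration and stability.
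3. Should it stay undissolved, move to a carboxymethylcellulose or hydroxypropylmethylcellulose suspension, or to corn, sesame or cottonseed oil. None of these may go into a vein.
4. Follow the wound strain's growth in medium alone, with each excipient and with the finished vehicle, holding nutrients constant. A slower curve counts as activity.
5. Dose infected rats with blank vehicle or an equal volume of saline, copying the real route, timing and assays. Adopt the vehicle only if it moves the readouts far less than the drug should. Uninfected rats cannot answer this.
6. Carry both control groups into the repeat. If only DMSO or PEG will work, give as little in total as possible and calculate group sizes for a narrower effect.

The evidence in animals comes from frequent dosing of the mixture in burned mice, so its impact in her rats is uncertain. Including the old recipe in step 5 would show how much it matters.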